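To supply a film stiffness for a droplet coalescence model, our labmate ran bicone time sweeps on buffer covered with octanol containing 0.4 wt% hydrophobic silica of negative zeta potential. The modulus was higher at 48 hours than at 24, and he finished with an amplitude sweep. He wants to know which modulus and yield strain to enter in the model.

Most people would presaturate the octanol and wait for a plateau. Yet dissolved water appears to aggregate such silica, so presaturation may accelerate a deposit that keeps raising the modulus even though the interface repels the particles. Enter neither value yet. Track haze and supernatant concentration for 48 hours in dry, partly wet and saturated octanol, plus dry octanol over buffer, matching cell material and depth. If water promotes settling, start dry and use only data preceding appreciable deposition. Check adsorption separately by pendant drop against a particle-free blank. A sediment's yield strain is not a film property.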